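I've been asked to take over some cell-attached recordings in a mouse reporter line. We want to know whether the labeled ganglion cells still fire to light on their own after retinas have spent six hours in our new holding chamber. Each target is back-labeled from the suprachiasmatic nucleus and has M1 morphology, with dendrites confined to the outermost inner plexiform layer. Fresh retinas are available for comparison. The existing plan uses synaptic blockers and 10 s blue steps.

Could the blockers hide cells I care about? That happens in surveys across ipRGC types, where weak melanopsin currents probably need synaptic drive to influence spiking. There I would add a drug-free comparison of cone-matched, rod-saturating spectra and accept either test. But all my targets are M1 cells, which normally spike from melanopsin alone, and that ability is exactly what we are asking about. The existing plan is right.

I'll dark-adapt the tissue, apply 80 µM DNQX with 130 µM DL-AP4, and verify that fast synaptic responses to 500 ms flashes are gone. Next come ten 10 s steps at 460 nm, spaced by 90 s, at about 15.7 log melanopsin-effective photons/cm²/s. I'll slide a 10 s window from onset to 15 s past offset and compare peak firing with the preceding 10 s, using p < 0.0025.

Outcomes differ among labs, so I'll first confirm that these settings drive labeled cells in fresh tissue, keeping the light used for targeting low and consistent. Then I can compare response rates and sizes after storage.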